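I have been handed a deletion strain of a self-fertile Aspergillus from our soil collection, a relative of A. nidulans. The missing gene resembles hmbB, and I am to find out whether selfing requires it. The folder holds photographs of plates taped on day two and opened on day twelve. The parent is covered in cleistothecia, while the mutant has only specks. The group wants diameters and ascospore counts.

Before measuring specks, I should ask whether the plates produced them. Taping usually encourages fruiting, but A. nidulans lacking hmbB makes tiny, nearly barren bodies on both taped and ordinary unsealed plates. It makes a few full-sized ones on deep, unsealed agar, apparently because it needs intermediate oxygen restriction. That explanation is inferred, and my species may differ, so I need all three conditions.

I will pour 40–45 mL of complete medium per 9 cm dish and leave those lids untaped, alongside taped and ordinary-depth unsealed plates. Both strains go in the dark at their usual fruiting temperature, outside airtight boxes. A fertile parent cannot tell me whether a condition suits the mutant.

Colonies need free edges, since the perimeter is where I should look for large bodies. I will tally large and miniature ones separately, then clean, measure and crush at least ten individually for microscopic counts.

Twelve days may also be too early. The A. nidulans mutant takes four to six weeks to accumulate abundant spores, losing viability meanwhile. I will harvest separate plates at two, four and six weeks and plate counted spores each time.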